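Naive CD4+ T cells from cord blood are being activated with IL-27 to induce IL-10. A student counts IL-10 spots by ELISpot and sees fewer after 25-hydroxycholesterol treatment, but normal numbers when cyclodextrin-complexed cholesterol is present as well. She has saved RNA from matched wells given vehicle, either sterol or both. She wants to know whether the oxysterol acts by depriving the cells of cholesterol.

Cholesterol added alongside 25-hydroxycholesterol can change two things at once: it supplies sterol, and it can restore the SREBP-2 target genes that the oxysterol repressed.

Write the IL-10 response as f(C, P), where C is available cholesterol and P is biosynthetic pathway expression. Attributing recovery to C requires P to stay low. Spot counts give only f, so P must be measured in the rescue wells.

Run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 on all four conditions. With ΔCt = Ct(target) − Ct(reference), calculate for each gene and donor:

R = 2^(−ΔCt in treatment) / 2^(−ΔCt in vehicle).

If R with both sterols stays near its repressed value, IL-10 recovered without P, and bypass is likely. If R climbs towards 1, the condition fails. Supplied cholesterol, renewed synthesis and neutralised oxysterol then predict the same spots, and intermediates cannot be excluded.

In that case she should perturb the pathway separately, titrating atorvastatin around 5 µM with and without 250 µM mevalonate, and measure cholesterol directly. R describes expression, so conclusions about flux need isotope tracing.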